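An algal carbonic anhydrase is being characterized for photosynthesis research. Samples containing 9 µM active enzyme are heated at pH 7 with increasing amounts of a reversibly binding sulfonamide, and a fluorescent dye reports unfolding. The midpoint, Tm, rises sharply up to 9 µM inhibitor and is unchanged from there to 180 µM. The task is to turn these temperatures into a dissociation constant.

At Tm, unfolded protein equals free plus bound folded protein, so the unfolding constant satisfies Ku = 1 + Lfree/Kd. With total ligand Lt and protein Pt, mass balance gives:

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

If Tm stalls, perhaps from slow release, Ku stays fixed and surplus ligand merely inflates Kd. Therefore, evaluate at Lt ≈ Pt, obtaining Ku from ligand-free unfolding parameters.

This choice is empirical, so repeat with weaker binding at pH 5. At a common temperature, multiply each Kd by the sulfonamide's anionic fraction and the enzyme's zinc-water fraction. Require these intrinsic constants to agree within approximately twofold.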